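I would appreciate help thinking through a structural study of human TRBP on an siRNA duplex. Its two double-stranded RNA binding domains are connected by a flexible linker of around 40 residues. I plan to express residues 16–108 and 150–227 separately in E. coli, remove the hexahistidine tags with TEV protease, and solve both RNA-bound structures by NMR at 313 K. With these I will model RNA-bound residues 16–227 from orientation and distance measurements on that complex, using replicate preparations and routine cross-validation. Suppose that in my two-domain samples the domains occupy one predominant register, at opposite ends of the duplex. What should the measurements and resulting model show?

The approach depends on each domain having the same structure alone as in the tandem protein. That could fail if the domains packed together or needed the linker to fold. However, double-stranded RNA binding domains are compact, independently folding units, and yours are separated by about 40 flexible residues and sit at opposite ends of the duplex. You are also solving both fragments bound to RNA, so local adjustments on binding are already included. They should be sound building blocks.

With one predominant register, the restraints describe essentially one geometry. Orientation data such as residual dipolar couplings should fit each fragment structure well, and fit both together with a common alignment tensor once they are correctly placed. Interdomain distances should cluster around single values consistent with that separation, and replicates and withheld restraints should agree within error.

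The model should converge on two αβββα domains, closely matching the separate structures, in a defined relative orientation at opposite ends of an A-form duplex, joined by a linker that remains disordered.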